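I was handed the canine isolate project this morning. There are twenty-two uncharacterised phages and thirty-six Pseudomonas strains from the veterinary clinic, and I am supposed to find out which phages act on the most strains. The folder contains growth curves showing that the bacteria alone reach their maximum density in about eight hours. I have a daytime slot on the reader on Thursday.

I need that reader overnight too. Some phages collapse a culture only after its control has stopped growing, and at eight hours I would mistake those for failures. I can't tell yet whether we have any. Since my question is breadth, I'll take areas across 0–24 hours throughout and divide each by its own strain's uninfected area. Below 0.8 will mean susceptible, assuming my controls vary less than that. Speed gets its own column, holding the first time the accumulating ratio dips under 0.8. A slow phage with wide coverage stays on my shortlist.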